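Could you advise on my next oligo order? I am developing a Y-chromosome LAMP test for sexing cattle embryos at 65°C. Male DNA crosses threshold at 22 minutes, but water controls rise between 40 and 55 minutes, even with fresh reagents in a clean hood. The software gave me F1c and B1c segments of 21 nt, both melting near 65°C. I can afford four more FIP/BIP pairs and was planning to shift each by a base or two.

F1c and B1c pair with sequence on their own strand, so the stems they form are probably more stable than a two-strand Tm suggests. They can often be much shorter, giving faster or cleaner reactions. Small shifts would leave that range unexplored.

Spend your order on a length series. Remove bases from the 5′ ends of both segments together, leaving F2, B2 and the other primers alone. Calculating Tm for each stem by itself, aim for about 17 nt (57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C). Allow extra bases if the sequence is AT-rich, and check the full primers for dimers.

Run all four pairs for 90 minutes with replicate male DNA and water controls, since performance changes irregularly with length. Judge each by its worst control and take the fastest of the cleanest. If none is clean, change target site.

These ranges rest on limited evidence, and sensitivity may change, so confirm with about 20 negatives and a dilution series in biopsy lysate.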